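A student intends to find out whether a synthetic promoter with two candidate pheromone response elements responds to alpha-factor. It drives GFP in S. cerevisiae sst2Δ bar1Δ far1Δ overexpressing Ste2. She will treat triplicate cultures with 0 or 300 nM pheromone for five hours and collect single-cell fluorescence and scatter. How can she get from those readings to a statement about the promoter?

Let F be fluorescence after subtracting identically treated reporter-free cells. Then F(treated)/F(untreated) = S × B, where S is specific regulation and B is a boost that even constitutive promoters receive in this strain. Since B can reach about four, a threefold rise is compatible with no induction at all.

A matched constitutive reporter has S = 1 and therefore reveals B. If it stays flat, the raw ratio stands. If it rises, the likeliest source is altered cell size and shape, which side scatter roughly tracks. This suggests calculating N = F/SSC-A for each cell and estimating S as N(treated)/N(untreated). The control should then give about one. Failing that, she can try S = test raw ratio/control raw ratio. Both estimates assume that the two promoters share a similar B.

She could safely write that the reporter rose more than the constitutive control, if it does. Writing that normalization isolated transcription, or that cell enlargement caused the excess, would go too far. She should present raw and adjusted ratios and measure reporter mRNA before calling a modest difference regulation.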